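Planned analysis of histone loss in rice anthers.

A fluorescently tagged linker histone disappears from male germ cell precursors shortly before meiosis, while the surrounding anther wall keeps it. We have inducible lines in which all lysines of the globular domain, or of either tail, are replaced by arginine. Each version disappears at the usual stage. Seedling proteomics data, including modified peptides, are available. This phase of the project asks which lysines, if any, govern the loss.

A mutant with many lysines replaced can vanish punctually even though one of those replacements, by itself, would preserve it. We will therefore exclude no domain yet. Lysines ubiquitinated in seedlings will be changed singly and as one small set, with minimal globular changes, and scored for persistence in stage-matched cells across independent lines. All variants will be compared with wild type for brightness before loss begins and in the anther wall. Dimness weakens a negative result, but normal brightness does not validate it. How often such cancellation happens is unknown, so the single mutants will test it here.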